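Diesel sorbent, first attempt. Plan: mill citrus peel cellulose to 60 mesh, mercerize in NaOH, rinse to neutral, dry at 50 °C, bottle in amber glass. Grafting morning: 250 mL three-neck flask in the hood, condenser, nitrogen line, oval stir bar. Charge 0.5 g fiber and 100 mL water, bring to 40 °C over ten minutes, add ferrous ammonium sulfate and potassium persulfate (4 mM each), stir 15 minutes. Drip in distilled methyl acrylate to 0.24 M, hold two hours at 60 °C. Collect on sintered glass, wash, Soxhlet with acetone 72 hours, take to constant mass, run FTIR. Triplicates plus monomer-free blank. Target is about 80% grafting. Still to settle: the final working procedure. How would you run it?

I'll start with whether the charge can reach the target. Methyl acrylate at 0.24 M in 100 mL is roughly 2 g, and 80% grafting on 0.5 g needs 0.4 g attached, about a fifth of the monomer. That is feasible, provided radicals and monomer reach the cellulose before polymerization in the water takes over.

Aqueous redox grafting works best on swollen, accessible fiber, and I am not sure this fiber will be either. Peel cellulose comes largely from thin primary walls whose fine fibrils collapse together on drying. Mercerizing opens the structure, but it also removes pectin and hemicellulose that keep fibrils apart, so drying at 50 °C can leave dense, hydrogen-bonded particles. These get only ten minutes in water before the initiator arrives. Equimolar ferrous iron and persulfate react quickly, so much of the early radical supply could be spent while the interiors remain closed. The likely result is surface grafting and plenty of homopolymer.

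Could leftover limonene or phenolics inhibit the reaction? In raw peel they might, but isolated, alkali-washed cellulose should carry little. Oxygen is a more credible inhibitor, since the plan lists a nitrogen line without a purge. Monomer loss should be modest at 60 °C under a condenser. Homopolymer masquerading as graft is well covered by 72 hours in acetone, and the blank accounts for fiber loss and any native carbonyl signal in the FTIR.

I would run it with two changes. Soak the weighed fiber in its 100 mL of water overnight with gentle stirring, then sparge with nitrogen for roughly 30 minutes before adding initiator, keeping a blanket thereafter. I am moderately confident that poor swelling is the main risk to yield, though soaking may not fully reverse the collapse, so 80% remains uncertain.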